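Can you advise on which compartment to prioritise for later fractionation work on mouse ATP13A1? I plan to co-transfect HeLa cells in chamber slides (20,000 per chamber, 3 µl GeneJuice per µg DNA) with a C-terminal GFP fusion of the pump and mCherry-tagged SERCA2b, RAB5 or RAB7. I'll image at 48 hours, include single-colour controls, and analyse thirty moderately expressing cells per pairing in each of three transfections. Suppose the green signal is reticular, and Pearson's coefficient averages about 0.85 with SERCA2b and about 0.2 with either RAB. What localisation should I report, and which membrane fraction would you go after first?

Let's start with what each marker tells us. SERCA2b marks the endoplasmic reticulum, RAB5 early endosomes and RAB7 late endosomes and lysosomes. We have a reticular green pattern that closely tracks SERCA2b, while 0.2 with the RABs is about what we would expect from unrelated structures sharing the same cytoplasm. The single-colour controls cover bleed-through.

Now we should ask whether the GFP put the pump there. A C-terminal tag can hide a sorting signal, and a misfolded or overexpressed membrane protein can be held in the ER. For that to change our answer, nearly all of the fusion would have to be stranded, even in moderately expressing cells, while the native protein lived elsewhere. Imaging alone cannot exclude that, but the biology makes it unlikely. ATP13A1 is the mammalian P5A ATPase, the counterpart of the yeast ER protein Spf1, and its job of extracting mistargeted transmembrane helices takes place at the ER. The endolysosomal family members are the P5B pumps, such as ATP13A2. Also, masking a C-terminal ER retrieval signal would tend to let the protein escape, which is the opposite of what we see.

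Could we be missing a small endosomal pool? We could, since Pearson's coefficient is dominated by the bulk signal. But a pool large enough to change our choice of fraction should give obvious green puncta and much better RAB overlap.

So we report that GFP-tagged mouse ATP13A1 localises predominantly to the ER in HeLa cells, with no appreciable enrichment in early or late endosomes. We go after the ER-enriched microsomal fraction first, clearing nuclei and mitochondria, pelleting membranes at roughly 100,000 g and refining on a density gradient if needed. We then follow ATP13A1 alongside calnexin or SERCA2, using RAB5 and RAB7 to track endosomal carry-over.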